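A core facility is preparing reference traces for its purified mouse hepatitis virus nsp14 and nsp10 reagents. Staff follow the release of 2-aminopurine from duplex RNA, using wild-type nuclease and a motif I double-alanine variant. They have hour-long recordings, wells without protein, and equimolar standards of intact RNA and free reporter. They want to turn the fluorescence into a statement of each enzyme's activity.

If a fraction x of reporter is free, then F = (1 − x)F_RNA + xF_free. Hence x = (F − F_RNA)/(F_free − F_RNA). Zero must come from enzyme-free RNA, since subtracting the variant would erase the quantity being sought.

Approximate release as x = 1 − exp(−kt). Wild type reaches 95% at time T, so k ≈ 3/T. A variant with relative rate r gives x = 1 − exp(−3rt/T). A hypothetical r of 0.05 yields about half conversion by 5T, so endpoints understate defects. A penultimate reporter also adds a lag, because release takes two excisions. Therefore read well past T, and compare lags and subsequent slopes per unit enzyme.

Contaminating RNase also contributes to k, but should not need the partner. Assay each separately purified subunit alone, variant included, and then mixed at matched concentrations. Comparable activity alone suggests contamination. Activity only after mixing supports intrinsic catalysis, without excluding wild-type carryover.

Nothing here forces r to zero. SARS-CoV-2 D90A/E92A has shown slow, nsp10-dependent reporter release, yet can appear inactive by FRET or gels, and the mouse virus mutant reads flat by FRET. The disagreement is unexplained, so cross-check your preparation on a gel and report detection or nondetection with conditions and detection limit.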